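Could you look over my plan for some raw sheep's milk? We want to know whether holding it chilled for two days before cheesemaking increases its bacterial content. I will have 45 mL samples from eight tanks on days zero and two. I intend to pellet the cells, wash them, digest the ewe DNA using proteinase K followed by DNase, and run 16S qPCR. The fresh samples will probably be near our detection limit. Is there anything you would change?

The change I would prioritize comes ahead of your pelleting step. Centrifuging plain milk traps bacteria in a casein clot, which probably gets in the way of proteinase K. It is tempting to clear that clot with a short EDTA wash, but having enough chelator in theory does not make this as good as preventing it. In bovine milk undergoing host depletion, the late wash costs around three- to fourfold in signal, or nearly two cycles. Your fresh samples cannot spare that.

1. Combine each sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Only then centrifuge, for 20 minutes at 13,000 × g and 4 °C. Look for an unclotted pellet, and proceed to depletion.
3. Pilot this against the late wash using replicates from one tank. Support for the gain is narrow even in cows, and sheep's milk contains more casein, so your result may differ.
4. Score the pilot by 16S signal relative to blanks, with a dilution series to expose inhibitors.
5. Prepare both storage days identically, or the preparation itself could resemble growth.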